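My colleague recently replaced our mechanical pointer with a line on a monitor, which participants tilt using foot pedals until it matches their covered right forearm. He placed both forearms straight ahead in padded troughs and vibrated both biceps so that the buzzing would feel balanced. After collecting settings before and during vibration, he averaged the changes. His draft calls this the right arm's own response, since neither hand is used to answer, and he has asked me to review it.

The pedals take the left arm out of the response, but its spindle signals can still affect the judgement. With the forearms aligned, vibrating both typically gives 2–3° less apparent extension than vibrating the right alone. Most of the illusion survives, so nothing would have looked wrong. He should label his present result as bilateral vibration with parallel arms.

If he wants balanced buzzing with little interference, he should swing the left trough outward about 90°, keeping its elevation. I would not settle for a small turn, since nobody knows how closely the arms must align to interact.

Evidence for the effect is limited, so he should verify it with his display. He should run both postures with the left vibrator on and off, always vibrating the right, in at least three randomised repeats each. Every trial needs the same preliminary flexor contraction of both arms and a recovered baseline. For each person, he should subtract the bilateral illusion from the right-only illusion and compare that difference between postures. It should be close to zero with the trough turned out.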